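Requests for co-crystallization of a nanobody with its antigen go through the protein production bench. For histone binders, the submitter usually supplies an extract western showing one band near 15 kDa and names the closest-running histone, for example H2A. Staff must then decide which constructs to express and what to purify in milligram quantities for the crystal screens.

1. Treat the named antigen as provisional. A single denaturing band can reflect H2A and H2B reuniting on the membrane, so purified H2A might never bind.
2. Before scaling up, repeat the submitted blot with individual histones and both natural pairs, at matched amounts per histone. Only the paired lanes can expose a partner requirement.
3. Confirm pair-only binding independently. Overlaying a blotted subunit with soluble partner should restore signal, and ELISA should detect the complex but neither component.
4. Produce the complex if these agree, because crystallization needs the intact epitope. A histone that reacts alone suffices for binding.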